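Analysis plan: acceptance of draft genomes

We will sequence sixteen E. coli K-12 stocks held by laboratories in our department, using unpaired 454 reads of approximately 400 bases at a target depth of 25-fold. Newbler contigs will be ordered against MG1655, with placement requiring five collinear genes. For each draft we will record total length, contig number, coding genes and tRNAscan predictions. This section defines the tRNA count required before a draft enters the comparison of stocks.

The provisional target will be 46 genes in the ordered sequence, with an acceptance range of 39–53. The annotated total of 86 is unsuitable because repeats longer than our reads terminate contigs, and the placement rule excludes short fragments. Tandem tRNA arrays are therefore expected to be lost in their entirety, together with most tRNAs in rRNA operons. A target that retained one copy of each repeated gene would also be too high.

Because this range has not been validated, we will recentre it on the median of several trusted assemblies processed identically. We will scan MG1655 with the same predictor, list its tRNAs in long arrays and rRNA operons, and compare those positions with our contig ends.

Drafts outside the range will be aligned to MG1655 before any resequencing. Absences at common repeat breaks will be accepted, while isolated genes missing from unique regions will be investigated.

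Depth will be assessed from coverage and contig number, since further reads of this length will not restore repeated tRNAs. Any change of assembler or read type will require recalibration.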